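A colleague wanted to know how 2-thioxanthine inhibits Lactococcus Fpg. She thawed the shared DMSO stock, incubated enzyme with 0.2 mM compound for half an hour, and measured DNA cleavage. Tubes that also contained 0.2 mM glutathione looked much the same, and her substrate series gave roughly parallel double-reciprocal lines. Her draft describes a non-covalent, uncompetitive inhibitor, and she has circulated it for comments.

The draft's conclusion does not follow, and it may name the wrong inhibitor. Pure 2-thioxanthine should be inactive at this dose, but its DMSO stocks can accumulate a disulfide that attacks zinc-finger cysteines. Equimolar thiol may slow that attack only twofold or less, leaving both tubes badly damaged after half an hour. Irreversible inactivation can also look uncompetitive.

She should first examine the shared stock by LC-MS and compare it with freshly dissolved, DMSO-free reduced compound. She should then run no reductant, 0.2 mM glutathione and 1 mM TCEP side by side.

In each condition, she should measure activity and follow zinc release for an hour at 500 nm, using 5 µM enzyme and 100 µM of the indicator PAR without EDTA. Zinc standards, solvent controls and enzyme-free blanks are needed. Fitting A(1 − exp(−kt)) gives rates she can compare.

Release approaching one zinc per enzyme, tracking inactivation and suppressed by TCEP, would support oxidation. Because chelation and unfolding also free zinc, she should confirm it by non-reducing mass spectrometry.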